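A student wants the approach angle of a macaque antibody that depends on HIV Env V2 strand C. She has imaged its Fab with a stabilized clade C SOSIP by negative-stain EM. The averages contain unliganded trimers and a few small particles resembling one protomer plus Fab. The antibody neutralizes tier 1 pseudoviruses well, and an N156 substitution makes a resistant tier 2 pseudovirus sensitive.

Remove the N156 glycan from the soluble trimer with N156Q, leaving N160 and other stabilization intact. The reason follows from how these classes arise.

Decorated trimers require both assembly and an accessible epitope. Closed trimers are assembled, but neighboring protomers mask parts of V2. Stray protomers offer access alone. Together they can produce her images without any Fab-driven destruction. Occluded-open trimers meet both requirements, because their protomers rotate outward without separating. Since N156 steadies the apex and its loss improves neutralization, removing it may raise complexes from undetectable to readily visible.

Some N156 mutants bind PGT145 poorly and form more non-native particles. Test binding before using that column, and consider 2G12 if only it binds well. After size exclusion, confirm intact trimers by EM.

Incubate 10 µg trimer with 36 µg Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain. Compare the map with closed and occluded-open models.

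Few antibodies support this approach, so also image parent plus Fab and mutant alone. If it fails, try another strain.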